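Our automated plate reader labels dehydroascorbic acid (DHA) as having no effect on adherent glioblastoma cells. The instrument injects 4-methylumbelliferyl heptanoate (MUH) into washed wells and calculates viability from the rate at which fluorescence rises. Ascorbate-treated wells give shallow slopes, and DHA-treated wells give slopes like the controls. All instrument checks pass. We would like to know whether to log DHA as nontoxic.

**Possible cause:** A slope measures total esterase activity just as an endpoint does. It can look normal when DHA has left fewer cells, even though ascorbate registers correctly.

**Action:** For now, record that MUH detected no change but may miss DHA's effect. Straight after the next read, fix the same wells and stain protein with sulforhodamine B. Count cells in parallel wells, and compare all readouts as percent of untreated at each dose. If protein and counts drop, log DHA as active. Rely on slopes alone only once they match counts for DHA in your cells.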